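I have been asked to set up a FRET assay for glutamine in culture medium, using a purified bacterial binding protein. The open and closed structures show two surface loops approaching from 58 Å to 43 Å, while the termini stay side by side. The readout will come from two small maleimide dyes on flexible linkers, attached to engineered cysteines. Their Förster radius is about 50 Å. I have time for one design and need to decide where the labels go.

The loops look best, but is there any reason to distrust them? Choosing by displacement can mislead when the labels are whole fluorescent proteins. Two bulky insertions may disturb folding or closure, and tightly tethered barrels can probably report rotation even from adjacent termini. For that job I would screen circular permutants on terminal fusions.

My labels, though, are small dyes on flexible linkers. They leave the backbone intact and should tumble enough to average out orientation, so distance is the right guide. With E = 1/[1 + (r/R0)^6], the loops predict a rise from about 0.29 to 0.71. Dyes at the termini would show almost nothing.

I will therefore put one exposed cysteine in each loop, away from the pocket, label the protein and remove free dye. I will check that anisotropy is low and that donor emission falls as acceptor emission rises on adding glutamine. Then I will calibrate the ratio in the medium itself, with and without glutamate, and start measuring samples.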